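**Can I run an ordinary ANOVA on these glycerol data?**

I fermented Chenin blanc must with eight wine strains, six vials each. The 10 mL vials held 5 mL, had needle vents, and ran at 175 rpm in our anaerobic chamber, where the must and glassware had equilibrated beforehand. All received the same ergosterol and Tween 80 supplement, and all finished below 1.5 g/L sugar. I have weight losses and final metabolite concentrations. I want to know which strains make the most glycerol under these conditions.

Yes, run a one-way ANOVA with strain as the factor and each vial as a replicate. Look at the residuals, then use Tukey's test to report pairwise differences with confidence intervals.

Small shaken vials do cause trouble when they vent into room air. There, replicates agree best with 5 mL left still. Swirling that volume raises glycerol and generally trims acetic acid, whereas swirling just 3 mL gives much more acetic acid and acetaldehyde than wine contains, all behind mean CO2 curves that look like those from bigger shaken vessels. The likely cause is oxygen uptake.

Your shaker was inside an anaerobic chamber, and the must and glassware had equilibrated there. Mixing had essentially no oxygen to carry into the liquid, so you have no reason on that account to repeat the run or discount the ranking. Describe it as a comparison in supplemented, anaerobic must.

Experience with agitation is mixed from lab to lab, so check your own precision as you normally would, by tabulating 100 × standard deviation / mean for each strain.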